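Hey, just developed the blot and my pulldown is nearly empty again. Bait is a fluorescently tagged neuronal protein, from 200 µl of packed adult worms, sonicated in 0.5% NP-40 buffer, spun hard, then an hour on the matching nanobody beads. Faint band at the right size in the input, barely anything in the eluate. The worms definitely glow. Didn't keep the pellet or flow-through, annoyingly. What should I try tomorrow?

My best bet is that little bait is reaching the lysate, since even your input is faint. Adult cuticle resists sonication, neurons contribute little protein, and membrane or cytoskeletal proteins often pellet in NP-40.

Tomorrow, use 0.5 to 1 ml of worms if you have them. Drip them into liquid nitrogen, grind to powder, and thaw in an equal volume of buffer with 150 mM NaCl and protease inhibitors. Sonicate briefly and check under a microscope that the carcasses are broken. Split the lysate between your usual detergent and 1% NP-40 with 0.5% deoxycholate, rotate cold for 30 minutes, and spin at 16,000 g for 10 minutes. Bind to 25 µl of bead slurry for two hours, then elute in SDS sample buffer at 95°C for five minutes, because nanobodies hold on tightly.

Blot equal proportions of total lysate, pellet, supernatant and flow-through, plus half the eluate. Bait in the pellet needs stronger extraction, so try RIPA, accepting that you may lose partners. Bait in the flow-through means poor capture, so try fresh beads with a soluble tagged control. If it is faint everywhere, scale up, while smaller bands suggest proteolysis.

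Look at a few beads under the fluorescence microscope before eluting. If they glow but the eluate is blank, suspect elution or transfer. For a membrane protein, try 70°C, as boiling can aggregate it.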